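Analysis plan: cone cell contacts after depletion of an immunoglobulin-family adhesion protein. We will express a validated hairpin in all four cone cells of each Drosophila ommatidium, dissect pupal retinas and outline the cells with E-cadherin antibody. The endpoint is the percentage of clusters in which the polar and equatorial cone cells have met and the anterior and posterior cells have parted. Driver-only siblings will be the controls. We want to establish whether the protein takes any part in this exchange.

A match with controls will show only that the exchange can finish with all four cells depleted. In this retina, Hibris knockdown across the quartet does little, yet knockdown restricted to the separating cells stalls a sizeable minority of clusters. We will therefore also express the hairpin in marked clones and analyze them as follows.

1. Record the marker status of the four cone cells and both surrounding primary pigment cells. The latter count because Roughest loss from both disrupts most exchanges.
2. Classify clusters by whether the depleted cells normally separate, meet or surround the quartet, and by whether one or both of each pair are depleted.
3. Score contacts once wild-type clusters in that retina have completed the exchange.
4. Divide defective clusters by total clusters within each class. Classes will never be pooled, since even sensitive ones fail only in part and merging would dilute the effect.
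5. Compare each mixed class with clusters in which all six cells are depleted.

If a mixed class fails more often, we will report an effect that uniform depletion conceals.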